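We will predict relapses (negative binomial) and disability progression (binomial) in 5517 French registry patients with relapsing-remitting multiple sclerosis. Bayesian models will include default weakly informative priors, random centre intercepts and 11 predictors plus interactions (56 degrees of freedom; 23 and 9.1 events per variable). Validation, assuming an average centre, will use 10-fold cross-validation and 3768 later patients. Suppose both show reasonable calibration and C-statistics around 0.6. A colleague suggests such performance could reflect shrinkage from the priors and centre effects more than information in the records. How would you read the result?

I start by asking whether shrinkage could produce discrimination on its own. Weakly informative priors centred on zero pull coefficients towards no effect. That can reduce overfitting and improve calibration, particularly for progression at 9.1 events per variable, but it supplies no knowledge of which patient will do worse. If the records were uninformative, held-out C-statistics would sit near 0.5 however much I shrank the coefficients. My colleague has a point only about calibration, since predicting nearly the average risk for everyone can look well calibrated.

Could centres supply the ranking instead? They could if each patient's prediction included their own centre's intercept. Here validation assumes an average centre, so everyone receives the same centre term and differences between predictions come from the predictors. Some predictors might still track centre recording habits, but fitting random intercepts absorbs much of that variation. The remainder would need to be strong and persist in the later patients to explain the whole result, which seems unlikely. With 3768 later patients, sampling error is also, roughly, far smaller than the gap between 0.5 and 0.6.

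I would read this as real but modest prognostic information in the records, which carries over to later patients in the same registry. A C-statistic of 0.6 means the model ranks a patient with the outcome above one without it about 60% of the time. That supports broad risk estimates, but separates individuals weakly and does not by itself establish usefulness for choosing treatment.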